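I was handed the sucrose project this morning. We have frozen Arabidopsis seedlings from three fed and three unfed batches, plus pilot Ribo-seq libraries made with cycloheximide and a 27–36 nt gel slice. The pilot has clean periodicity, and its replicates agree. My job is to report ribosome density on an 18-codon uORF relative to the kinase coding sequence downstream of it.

I should remake the libraries with a 20–38 nt slice before quoting a ratio. The pilot missed ribosomes with an empty A-site, which protect about 21–25 nt despite cycloheximide. Good phasing and matching replicates tell me nothing about RNA left in the gel.

An even loss would cancel. But short fragments can be enriched around initiation sites, and my whole uORF lies close to one. Enrichment at stops and in leaders would add to this, although that rests on a single lab. Our pilot ratio is probably low, maybe only a little.

I'll separate the classes by their read ends at stop codons and confirm that the short reads are periodic. Then I'll calculate reads per codon on both ORFs using short, long and pooled reads, separately for each treatment. The pooled ratio divided by the long-only ratio gives our bias.

Findings are mixed across labs, and the short share runs from minor, which is usual, to about half. I need our own measurement, since no borrowed factor will do.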